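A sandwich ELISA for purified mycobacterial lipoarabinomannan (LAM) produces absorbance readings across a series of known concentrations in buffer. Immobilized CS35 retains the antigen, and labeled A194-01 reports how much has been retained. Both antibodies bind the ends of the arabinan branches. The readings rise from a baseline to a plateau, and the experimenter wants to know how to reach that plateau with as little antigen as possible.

The usual approach keeps LAM intact so that lipid-driven clustering favors multivalent binding. Its flaw is that it counts every terminus as available, although roughly a third bear succinate inside the epitope.

Let C be the LAM concentration, n the termini per molecule and f the accessible fraction. The available site concentration is nfC. If half-maximal signal requires a fixed site concentration K, then EC50 = K/(nf). We should therefore raise f while preserving n, which mild base should do because it cleaves esters and leaves glycosidic bonds intact. Direct coating would add an adsorption factor that falls when the anchor loses its fatty acids. Antibody capture avoids that factor.

Accordingly, expose LAM to 0.25 N NaOH, provisionally for two hours at 37 °C, then neutralize and desalt. Titrate it alongside a mock-treated portion of equal carbohydrate content and calculate gain = EC50(native)/EC50(deacylated).

Saturation should arrive about 8- to 10-fold lower. Site counting alone predicts less than twofold, so the model gives only the direction. Other esters, the need for two antibodies to bind and aggregate dispersal may contribute. Unmasking remains an inference, and the gain must be measured.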